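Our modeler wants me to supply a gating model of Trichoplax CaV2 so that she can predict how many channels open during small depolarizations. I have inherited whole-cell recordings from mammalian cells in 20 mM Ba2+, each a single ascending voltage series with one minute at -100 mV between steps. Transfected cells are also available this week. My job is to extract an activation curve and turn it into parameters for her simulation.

Her predictions depend on my midpoint, and these files probably put it too negative. This channel's Ba2+ current fades with successive pulses despite minute-long rests, so the later steps are undersized. Normalizing to that reduced maximum would exaggerate opening during small depolarizations.

I will record afresh, inserting 50 ms at -200 mV directly before each test voltage to stop the fading, with 30 s at -100 mV between sweeps. Once repeated +10 mV steps show steady peaks and leak, I will collect the curves and fit only those, labeling the parameters as specific to 20 mM Ba2+.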